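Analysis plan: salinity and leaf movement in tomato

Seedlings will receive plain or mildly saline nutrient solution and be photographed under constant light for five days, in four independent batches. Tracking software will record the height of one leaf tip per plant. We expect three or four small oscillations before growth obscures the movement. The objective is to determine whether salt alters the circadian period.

**Decision rule.** We will claim a direction when five period estimators agree in sign, whether or not all reach significance. An effect confined to one will be labeled tentative. Opposing significant effects will be reported as "no consistent period change could be established."

**Rationale.** A leaf's waveform may change from day to day, shifting each landmark differently. If treated plants share that distortion, a single estimator can return a convincing p-value in the wrong direction.

**Processing.** We will discard spikes and the opening 12 hours, detrend with a centered 24-hour moving average, and apply three-hour smoothing. All estimators will use hours 24 to 108.

**Outcomes.** Each plant will contribute a damped cosine period and four mean intervals, taken between maxima, minima, rising mean-crossings, and falling mean-crossings. These outcomes will never be pooled.

**Inference.** Each group difference will be tested by 10,000 within-batch permutations with Bonferroni correction, and all five will be published.

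**Limits.** Support for this precaution comes from limited reporter data, so we will check the conclusion with longer recordings where growth permits.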